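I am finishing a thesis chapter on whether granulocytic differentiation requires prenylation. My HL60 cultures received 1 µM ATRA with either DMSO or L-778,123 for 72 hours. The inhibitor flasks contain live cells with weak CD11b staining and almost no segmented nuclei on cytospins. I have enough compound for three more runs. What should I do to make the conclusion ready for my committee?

Base your conclusion on granulocytic mRNAs. Continuous L-778,123 suppresses both of your readouts in cells that are still differentiating, so their agreement does not establish a block. CD11b must travel to the membrane, and vesicle traffic depends on prenylated proteins. Adding a burst assay under continuous treatment will not help, because that is impaired too. Nor will cell counts, because the compound alone arrests growth.

1. For each run, prepare untreated, inhibitor-only, ATRA plus DMSO, and ATRA plus inhibitor flasks.
2. Duplicate both ATRA conditions. At 24 hours, wash both agents out of the duplicates and supply fresh medium. This pulse suffices at 5 µM ATRA, but at your dose you must check that the DMSO washout cells differentiate. If they do not, restore ATRA to both washout arms.
3. On Day 3, run RT-qPCR for ITGAM, ITGB2 and JAML, ideally including genes that ATRA represses or leaves unchanged. Verify that your reference is stable, since ribosomal gene expression and RNA per cell decline with differentiation.
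4. Calculate ΔCt = Ct(target) − Ct(reference), then ΔΔCt = ΔCt(sample) − ΔCt(untreated). Fold change is 2^(−ΔΔCt).
5. Assay surface markers and respiratory burst in the continuous and washout flasks. Score nuclear shape as its own phenotype.

Write that the program proceeds if the panel climbs well above the untreated and inhibitor-only levels and follows the ATRA control. There is no validated cutoff, so weigh partial effects against the variation between your runs. Confirm that markers and burst emerge after washout, even with unlobulated nuclei. You need both findings, because RNA cannot prove functional maturity and washout cannot rule out a reversible block. Claim a block only if viable cells also fail to induce the transcripts.

Tell your committee that this approach rests on one inhibitor in one cell line, and that the trafficking explanation is an inference.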